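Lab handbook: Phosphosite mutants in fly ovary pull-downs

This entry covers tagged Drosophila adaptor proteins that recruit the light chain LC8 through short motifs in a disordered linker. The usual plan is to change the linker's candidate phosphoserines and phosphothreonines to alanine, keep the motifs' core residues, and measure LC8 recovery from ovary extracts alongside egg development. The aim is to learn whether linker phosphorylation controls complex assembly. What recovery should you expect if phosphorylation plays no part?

Recovery could still fall. In human 53BP1, alanine five residues upstream of an anchor, the motif's three-residue core, modestly weakens binding of the LC8 protein DYNLL1 and adds to the effect of a mutation in a second anchor. Direct weakening of the site is the probable cause. Treat this as a risk to check in your fly protein.

1. Mark each predicted footprint, meaning the whole stretch LC8 holds. Start with the anchor, at least five upstream residues and a small downstream margin, since the bound strand is about eight residues long.
2. Mutate candidate sites inside footprints singly and together. Small losses can add up, and a single many-site mutant cannot locate them.
3. Include the parent and a control with all anchors disabled. These define full binding and background.
4. Split each sample between phosphatase and mock treatment. Confirm complete dephosphorylation, for example by mass spectrometry, because leftover phosphate would confuse the comparison.
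5. Measure LC8 binding relative to the amount of adaptor, within the assay's linear range, so that partial losses show.
6. Compare equally treated samples. A mutant that stays below the dephosphorylated parent shows that the residue itself matters. If treatment lowers the parent to the mutant's level without changing the mutant, phosphate at that site probably matters.
7. If a flanking change weakens binding, first try a multi-site mutant that leaves all footprints alone. Confirm normal binding, since the boundaries are estimates. This construct says nothing about the sites it retains.
8. Score egg development with the anchor control included. If even that control looks normal, another route may be hiding a binding defect. Disable such a route only if the resulting parent still supports egg development.

When binding and development fall together, finish steps 2 through 6 before attributing either loss to phosphorylation.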